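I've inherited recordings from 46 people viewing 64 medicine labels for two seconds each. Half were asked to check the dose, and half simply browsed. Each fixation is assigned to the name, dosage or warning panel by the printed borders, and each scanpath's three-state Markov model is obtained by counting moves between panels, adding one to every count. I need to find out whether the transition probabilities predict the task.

A rushed answer could overstate the evidence by treating one person's 64 scanpaths as independent, so I'll permute whole participants.

Do I also need to rebuild the models under many seeds? That matters when hidden states are estimated from random starting values, because different fits can change significance and shuffling cannot reveal it. Here the printed borders define the states, and the probabilities come from counting. Every rebuild would return identical numbers. One set of models will do.

I'll use leave-one-participant-out validation for each image, fitting shared scaling, the first principal component and a linear discriminant on the training people. Then I'll average accuracy across images.

Next I'll shuffle task assignments 2,000 times and repeat the validation. If b shuffled averages match or beat mine, p is (1 + b)/2,001. I'll confirm that the shuffled scores sit around 50%, and inspect for leakage if they run well above it.

Then I can report that single accuracy, its chance level and its p-value in the usual way.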